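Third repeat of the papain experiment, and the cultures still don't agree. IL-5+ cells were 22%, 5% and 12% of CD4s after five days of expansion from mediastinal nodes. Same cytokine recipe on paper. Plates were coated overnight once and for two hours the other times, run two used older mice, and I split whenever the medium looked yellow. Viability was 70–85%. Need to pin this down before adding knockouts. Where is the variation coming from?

My best bet is uneven activation and density, since both coating and splitting varied. Yellow medium means the cells were already crowded. Older mice could explain the 5%, but not 22% versus 12%.

Next time I'll use sex-matched 8 to 10 week old mice, one papain lot and a fixed harvest day. I'll coat overnight at 4°C with 2 µg/ml anti-CD3, keep anti-CD28 and cytokine lots constant, and reset to 0.5 million cells/ml daily from day two. The readout will always be four hours of PMA/ionomycin with brefeldin A.

To locate the variation, I'll divide one node pool between both coatings and both splitting rules, in triplicate. I'll also stain ST2 and GATA3 on day zero of every run. If those vary, I'll tighten papain dosing. Knockouts will run alongside littermate controls.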